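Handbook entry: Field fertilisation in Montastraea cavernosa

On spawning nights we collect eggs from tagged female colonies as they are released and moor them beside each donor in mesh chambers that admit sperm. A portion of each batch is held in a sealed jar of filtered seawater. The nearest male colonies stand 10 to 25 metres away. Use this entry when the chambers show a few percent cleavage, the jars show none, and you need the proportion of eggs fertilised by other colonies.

1. Check the donors' sex. In hermaphrodites that can self, a few percent fertilisation may be entirely selfing despite blank controls, which can be scored before selfing begins. Only offspring genotypes then establish the sperm source. This species has separate sexes, so our donors make no sperm and paternity testing is unnecessary.

2. Confirm that the jars show no cleavage, because they check for stray sperm picked up during collection.

3. Divide cleaving eggs by total eggs in each chamber. Report this as fertilisation by other colonies, since males supplied all the sperm.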